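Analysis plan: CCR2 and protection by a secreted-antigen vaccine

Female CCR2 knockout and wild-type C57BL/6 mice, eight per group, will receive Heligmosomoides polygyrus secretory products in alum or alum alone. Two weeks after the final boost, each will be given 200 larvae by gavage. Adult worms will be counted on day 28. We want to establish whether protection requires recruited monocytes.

An adult count exists only if the mouse survives the larvae breaking out of its gut wall on days 7–9. Alum-only knockouts can die then with intestinal bleeding, even when vaccinated knockouts survive and clear infection. Evidence on frequency is thin, so we will first challenge a few unvaccinated knockouts.

The primary outcome will be the day 28 difference in mean burden between vaccinated knockouts and vaccinated wild types, with a 95% confidence interval. Wild-type alum controls will verify the challenge. Protection will be 1 − (vaccinated mean / wild-type control mean), labelled with that denominator. We will test the genotype-by-vaccine interaction only if all four groups remain largely intact.

Weight, pallor, posture and faecal blood will be checked closely on days 6–10 against agreed humane endpoints, and casualties examined for bleeding. If the pilot shows mortality, alum-only knockouts and matched comparators will be sampled on days 5–6, measuring establishment and recruitment but not expulsion.

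Survival will appear beside burdens. Lost groups will be marked unavailable, never zero, and counts from sparse survivors flagged as potentially biased.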